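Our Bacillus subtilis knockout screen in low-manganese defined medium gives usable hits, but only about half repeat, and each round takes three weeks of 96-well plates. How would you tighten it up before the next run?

My best bet is that manganese varies between wells and runs, which matters a lot on the steep part of the growth response. I'd make these changes, in order:

1. Control the metals. Make one batch of medium in plastic, Chelex-treat the glucose, amino acids and phosphate, then add high-purity salts and a known amount of MnCl2. Titrate from zero to 5 µM and choose a level giving about half to two-thirds of full wild-type yield. Keep iron fixed and low but sufficient for growth, since it may rescue some manganese-sensitive mutants.
2. Standardize the inoculum. Stored manganese masks defects, so preculture in low-manganese medium, wash, and start exponential cells near OD600 0.01.
3. Reduce position effects. Fill edge wells with medium, scatter six wild-type wells per plate, and keep volume, sealing and shaking identical.
4. Score against a matched manganese-replete plate, normalizing each to its wild type. Use growth rate or area under the curve, since Bacillus lysis distorts endpoints.
5. Retest hits from three separate colonies, because borderline calls often fail through noise alone.

First, spend a few days running wild type, ten reliable hits and ten unreliable ones in two layouts from independent precultures. Differences that follow position implicate the plate, while those that follow preculture implicate the inoculum. Run them at both low and usual iron to see whether it hides any of your hits. If your knockouts are barcoded, pooling them would cut the workload considerably, leaving plates for confirmation.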